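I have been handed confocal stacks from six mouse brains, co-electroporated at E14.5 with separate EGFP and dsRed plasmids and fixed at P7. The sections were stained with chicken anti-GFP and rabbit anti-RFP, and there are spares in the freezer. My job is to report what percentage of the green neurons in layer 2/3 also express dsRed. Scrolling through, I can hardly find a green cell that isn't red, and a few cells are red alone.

Red staining records antibody binding, and some rabbit anti-RFP antibodies also bind EGFP. If ours does, I would see this overlap even if no green neuron made dsRed. The red-only cells can't reassure me, since they would appear either way. Before counting, I need EGFP-only tissue, stained with every antibody and imaged identically. If even its brightest cells stay red-negative, I can proceed. Otherwise, I'll count native dsRed in the spares, leaving out anti-RFP and accepting that I may miss dim cells. Until then, I won't call this co-expression.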